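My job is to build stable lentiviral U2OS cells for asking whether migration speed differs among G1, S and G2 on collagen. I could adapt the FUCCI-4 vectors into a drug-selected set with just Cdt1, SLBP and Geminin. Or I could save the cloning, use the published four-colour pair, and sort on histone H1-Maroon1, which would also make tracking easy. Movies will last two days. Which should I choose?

The convenient marker would sit permanently on chromatin, in cells whose behaviour I mean to call ordinary. Anything used to make living things visible may also act on them, and its effect then gets read as biology. Congo red does this on bacterial plates: it is meant to stain secreted polysaccharide, but can stunt mutants with weak envelopes, so that they look like poor producers.

Here the histone fusion corresponds to the dye. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, though the evidence is thin and chromatin disturbance is only a possible reason. I don't know that it alters movement, but I could end up assigning speeds to phases of an abnormally slow cycle.

So I'll do the cloning, as three reporters give me every phase I need. I'll remove H1-Maroon1 with EcoRI before packaging, add neomycin and hygromycin cassettes, and select for four to seven days, starting near 200 µg/mL G418 and 150 µg/mL hygromycin. When sorting, I'll reject the brightest Cdt1/SLBP cells, which are often quiescent or senescent. For tracking, I'll merge the three channels and inspect each division.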